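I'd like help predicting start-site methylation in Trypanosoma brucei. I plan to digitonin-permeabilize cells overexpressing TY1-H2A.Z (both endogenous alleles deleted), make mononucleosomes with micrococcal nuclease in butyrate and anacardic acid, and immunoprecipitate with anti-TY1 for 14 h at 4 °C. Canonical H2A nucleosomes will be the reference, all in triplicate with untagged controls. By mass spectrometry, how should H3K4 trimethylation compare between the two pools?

H3K4 trimethylation should be clearly higher in the H2A.Z nucleosomes than in the canonical H2A pool, although I wouldn't predict an exact fold difference.

In T. brucei, H2A.Z pairs with H2B.V in broad regions where polycistronic transcription begins, and these regions also carry H3K4me3. Canonical H2A nucleosomes come mostly from the long transcription units and other chromatin where the mark is sparse. Digesting to mononucleosomes means that the H3 you measure belongs to the same particle as the captured histone.

Could the overexpressed, tagged H2A.Z end up in the wrong places? Any spillover into gene bodies would add poorly methylated nucleosomes to that pool and shrink the enrichment. To erase it, deposition would have to become nearly random. That is unlikely, because incorporation depends on H2B.V and dedicated deposition machinery, neither of which you are overexpressing. H2A.Z is also essential, so growth with both endogenous alleles deleted is good evidence that the tagged protein does its job.

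Trimethyl-lysine should be stable through 14 hours at 4 °C, and the untagged controls will show how much histone binds nonspecifically. Express K4me3 as a fraction of all measured forms of the K4-containing peptide, so that differences in recovery cancel. That fraction should be higher in the H2A.Z pool in each replicate.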